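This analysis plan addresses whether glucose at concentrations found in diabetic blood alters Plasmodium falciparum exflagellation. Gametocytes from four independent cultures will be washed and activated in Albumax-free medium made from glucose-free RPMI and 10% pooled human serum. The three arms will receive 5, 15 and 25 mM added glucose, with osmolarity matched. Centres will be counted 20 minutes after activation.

Serum glucose matters when an arm is meant to lack glucose, because 10% serum supplies about 0.5 mM and exflagellation needs only about 0.3 mM to proceed fully. Here the lowest arm already receives 5 mM, so there is no deprivation for serum to conceal. It merely adds the same small amount to each arm.

We will therefore keep the customary 10% serum throughout. We will express counts relative to each culture's 5 mM arm and report the ratios with confidence intervals, treating the culture as the unit of replication.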